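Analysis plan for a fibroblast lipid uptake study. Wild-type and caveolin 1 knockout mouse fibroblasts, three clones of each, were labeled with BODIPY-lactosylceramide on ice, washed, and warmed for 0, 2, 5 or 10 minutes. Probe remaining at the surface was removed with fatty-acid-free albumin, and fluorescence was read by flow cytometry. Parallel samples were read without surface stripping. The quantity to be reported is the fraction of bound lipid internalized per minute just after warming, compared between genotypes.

A short pulse can mislead when the question is whether cells without caveolae missort glycosphingolipids. That defect emerges after hours of excess lipid and calls for 5 µM probe for 3 hours at 37 °C, followed by a 1-hour chase. Our endpoint is the initial rate of entry, which such a long exposure cannot measure. The cold pulse and brief warming are therefore appropriate, and we will analyze the data as collected.

1. Gate on live single cells and subtract the autofluorescence of unlabeled cells.
2. At each time, calculate the internalized fraction as (stripped signal − stripped signal at time zero) / unstripped signal at time zero.
3. Fit a slope to the early, linear portion for each clone.
4. Report the difference between genotypes with a confidence interval, treating clones as the replicates.

Similar slopes would be unsurprising, since other routes probably carry most early uptake, and our conclusion will cover entry alone. Laboratories disagree about how caveolae affect these lipids, so the analyst should check that any result holds across clones and days.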